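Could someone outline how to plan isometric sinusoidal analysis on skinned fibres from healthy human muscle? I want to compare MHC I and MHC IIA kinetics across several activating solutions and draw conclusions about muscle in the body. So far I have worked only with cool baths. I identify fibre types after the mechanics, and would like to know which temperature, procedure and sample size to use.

Work at 37°C and expect about 5% exclusions in either type. Extrapolating from fast fibres' reputation for heat damage can overestimate losses tenfold, probably because damage depends on attachment and imposed length changes. With fixed ends, a cool first activation and tiny oscillations, both types tolerate about three minutes of maximal activation. Cooling can even reverse a solution's effect on kinetics.

1. Fix both ends with dye-marked glutaraldehyde, 1–2 mm apart, and attach fresh T-clips over the fixed regions.
2. Put 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol in your experimental solutions.
3. At a sarcomere length of 2.65 µm, activate maximally once at 15°C. Relax and restore that length.
4. Warm to 37°C over 1–2 minutes in relaxing solution, zero the force, and pass through low-EGTA pre-activating solution.
5. Measure plateau tension in up to four randomly ordered solutions. Without relaxing, repeat the order while oscillating by 0.05% of fibre length at 3–200 Hz, for about 40 seconds each.
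6. Fit Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω) to the complex modulus, with angular frequency ω and α = 1/s. A and k describe structural viscoelasticity, B and C are cross-bridge magnitudes, and 2πb and 2πc are the force-production and detachment rates.
7. Compare tension before and after every sweep, and exclude poor fits or losses over 10%.

For n usable fibres per type, test n/[(1 − e)p] altogether. Set the exclusion fraction e to 0.05, or cautiously 0.12. The scarcer type's share p is about 0.35, for MHC I, until your gels say otherwise. Ten per type therefore takes about 31–33 fibres.

The evidence is limited to healthy older vastus lateralis in one laboratory and may omit preparation breakages. Adopt the precautions together, since their separate contributions are unknown. Check that tension loss is similar across types and solutions, and review fixation and handling if exclusions clearly exceed 12%. Do not assume equal survival for slack tests, force–velocity work, longer activations, MHC IIX fibres or diseased muscle.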